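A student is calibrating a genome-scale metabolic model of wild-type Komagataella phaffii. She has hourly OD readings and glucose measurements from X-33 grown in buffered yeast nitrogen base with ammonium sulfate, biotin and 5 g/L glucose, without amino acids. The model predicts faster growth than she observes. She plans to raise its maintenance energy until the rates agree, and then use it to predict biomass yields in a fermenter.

Question 1. Why might this adjustment spoil the yield predictions?

Although sold as wild type, X-33 has a defective His4 (C557G) and grows slowly without histidine. The model assumes normal histidine synthesis. Raising maintenance would treat a possible biosynthetic bottleneck as an energy cost and carry that error into later predictions.

Question 2. Which measurements should she use?

For a wild-type model, she should measure Y-11430 (CBS7435), because X-33 also inherited over 70 other mutations from GS115. To model X-33 itself, she should repeat the measurements with histidine in both preculture and culture. She can compare replicates at 0, 40 and 80 mg/L, fit exponential-phase ln(OD) against time, and accept a dose when doubling it no longer increases µ. The original bias, whose size she cannot assume, is 1 − µ(without)/µ(with).

Question 3. How should the supplement enter the model?

She should permit histidine uptake, capped at measured consumption or biomass demand, roughly 10–15 mg per gram of new dry cells. Only then should she reconsider maintenance.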